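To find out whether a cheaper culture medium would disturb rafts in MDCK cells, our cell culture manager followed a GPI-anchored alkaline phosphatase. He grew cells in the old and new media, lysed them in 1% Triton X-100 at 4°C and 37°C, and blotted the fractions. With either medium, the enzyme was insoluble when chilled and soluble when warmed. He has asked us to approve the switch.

Ask for one more temperature before approving. A loosened enzyme can still pellet at 4°C, and a firmly held one dissolves at 37°C, so these blots could match despite a substantial change.

Using the old medium, he should find where the enzyme first starts dissolving. He can begin near 20°C, but must check, since that figure may not suit kidney cells. He should then extract at least three cultures from each medium there, identically timed, and apply Welch's t-test to the pellet/soluble ratios. A drop would reveal weakening that both extremes concealed.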